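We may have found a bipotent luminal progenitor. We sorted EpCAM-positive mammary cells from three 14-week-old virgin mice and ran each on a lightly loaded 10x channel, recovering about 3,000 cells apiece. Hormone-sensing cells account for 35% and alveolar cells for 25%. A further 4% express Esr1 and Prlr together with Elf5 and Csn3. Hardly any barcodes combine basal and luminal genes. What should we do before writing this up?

Test for attached luminal pairs first. Light loading limits chance doublets, but junction-bound neighbors can survive sorting and bring estimated rates near 30%. Scarce basal-luminal mixtures say little about luminal cells sticking to each other. Your fractions imply 0.04 / (2 × 0.35 × 0.25), or about 23% overall, although preferential pairing inflates this.

Work on each mouse before integrating, and score cell cycle to protect proliferating Mki67-positive clusters. Build a synthetic doublet by averaging the two parents' mean normalized profiles. Set your cluster aside as putative doublets if all of these hold:

1. Its mean correlates with the synthetic profile at 0.99 or more, exceeding its correlation with either parent.
2. Its UMI and gene counts top both parents.
3. No markers distinguish it from both.
4. It attracts DoubletFinder calls (20% expected, pN = 0.25, pK swept per mouse).

Then pool the cleaned mice and repeat at 10%. These provisional cutoffs leave room for rare intermediates, but tracing supports separately maintained adult lineages. Your claim would need, at minimum, both programs visible within single cells in situ.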